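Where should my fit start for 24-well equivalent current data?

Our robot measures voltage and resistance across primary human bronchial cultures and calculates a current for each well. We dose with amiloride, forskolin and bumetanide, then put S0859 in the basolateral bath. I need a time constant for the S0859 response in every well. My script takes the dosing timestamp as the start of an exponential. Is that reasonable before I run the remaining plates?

Reserve some wells for a CFTR-blocked control, and let those determine where the fit starts. In human bronchial cultures, S0859 briefly pushes current up before lowering it. The rise persists without CFTR activity and is inhibited by CaCCinh-A01, which points to calcium-activated chloride channels. A robot that samples slowly may show it only as a lag, but your script would still understate early inhibition and distort τ.

1. Give control wells amiloride, CFTRinh-172, forskolin and bumetanide, followed by S0859 or vehicle. Read them as often as possible, for every culture condition. Note the rise's height, its duration and where the current settles. If drug and vehicle match, no correction is needed.

2. To suppress the rise, find the lowest apical CaCCinh-A01 concentration and shortest preincubation that remove it. Confirm that the forskolin response is preserved, because this compound can also inhibit CFTR. Leave it out if either test fails.

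3. Run test wells with your usual additions, plus the blocker if it passed. Wait for a steady current before S0859, and end with CFTRinh-172 to establish zero CFTR current.

4. Fit I(t) = I∞ + A·exp(−t/τ), with final plateau I∞ and amplitude A. Begin after mixing if the rise is suppressed, and otherwise after the duration seen in the controls.

5. You can instead subtract the baseline-corrected control, provided it comes back to baseline. In some preparations S0859 lowers current even without CFTR, and subtracting such a trace would erase real inhibition.

6. Have the script repeat each fit from later starting points, and compare methods. If an unsuppressed rise overlaps most of the fall, output only plateau inhibition.

Label τ as apparent, because it includes drug access. This procedure has not been validated for kinetics, and the mechanism rests on pharmacology in very few donors, so rely on your own control wells for timing.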